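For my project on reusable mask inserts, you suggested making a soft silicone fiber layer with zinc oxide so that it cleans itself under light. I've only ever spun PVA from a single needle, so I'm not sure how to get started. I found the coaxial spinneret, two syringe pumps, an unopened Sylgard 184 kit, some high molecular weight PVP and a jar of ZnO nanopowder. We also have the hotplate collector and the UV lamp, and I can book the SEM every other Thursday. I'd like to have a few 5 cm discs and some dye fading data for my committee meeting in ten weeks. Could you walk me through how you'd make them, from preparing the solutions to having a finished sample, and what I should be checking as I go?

I'd spin a Sylgard core inside a PVP sheath, cure it, wash off the PVP, then attach ZnO to the surface. The sheath holds the liquid silicone in shape until it sets. Keep ZnO out of the sheath, since the fibers can look perfect yet merge into an airtight film on washing, possibly because the particles hinder curing. Treat these settings as starting points.

- Stir 10 wt% PVP in ethanol overnight. On the day, mix Sylgard 10:1, degas it and use it within about an hour.
- In a ventilated enclosure, start the sheath at 1 mL/h, 15 kV and 15 cm, ideally below 45% humidity. Once it's steady, add the core at 0.2 to 0.4 mL/h. Check fibers on a slide, and reduce core flow if you see oily droplets.
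- Collect on nonstick foil at 100 °C until thick enough to peel, keeping ethanol vapor well extracted. Cure for another 24 hours at 100 °C.
- Clamp the mat in a frame and wash three times in ethanol. Try a scrap first. Tackiness suggests undercuring, while disintegration suggests a broken core that needs more flow.
- Weigh ZnO in a powder enclosure and sonicate it at 0.35 mg/mL in isopropanol. Immerse the mat in 0.4 mL per mg of mat, as excess ZnO clumps. Bond the particles with 365 nm light at 5 mW/cm² for two hours, then rinse, dry and cut your discs.

Use the SEM to compare washed and coated samples, looking for open pores and even coverage. Check airflow too, since an airtight film can still fade dye. If fibers have fused, check the cure and increase the sheath flow. If the mat tears, support it on polyester mesh.

For dye fading, soak discs in 20 mL of 5 mg/L methylene blue in the dark until absorbance stabilizes, then illuminate at 365 nm and read at 664 nm every 20 minutes for two hours. Run triplicates with uncoated, dye-only and dark controls. ZnO needs UV, so expect little activity under room light.

Allow four weeks for spinning, two for coating, two for dye tests and two spare, and book the SEM now. Nobody should wear the inserts until you've tested particle shedding and breathing resistance.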